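Tests that can break at the same point will agree even when wrong. I've been reading about antibody-based maps of where proteins sit on DNA. They can skip occupied sites near gene starts, possibly through obstruction by other proteins, and remapping that way mostly skips them again. Ultraviolet footprinting, which works differently, can find them.

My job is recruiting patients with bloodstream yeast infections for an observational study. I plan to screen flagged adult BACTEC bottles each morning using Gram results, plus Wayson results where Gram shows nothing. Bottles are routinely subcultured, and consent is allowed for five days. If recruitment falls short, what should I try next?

I'm admitting cases through two similar gates, so whatever slips past one may well slip past the other. Wayson is my second map, and subculture my footprinting. Another smear might again lack sparse or clumped cells, if that untested explanation holds. I'd be writing off eligible patients as probably bacterial or sterile.

Among double-negative bottles that grow, I should expect roughly half to yield yeasts, largely Candida albicans, though local proportions may differ. So I'll follow their subcultures within the consent window. I'll also count a year's isolates by group as Gram-detected, Wayson-rescued or missed twice. The yeasts' own miss rate at each step should show how many recruits this could add.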